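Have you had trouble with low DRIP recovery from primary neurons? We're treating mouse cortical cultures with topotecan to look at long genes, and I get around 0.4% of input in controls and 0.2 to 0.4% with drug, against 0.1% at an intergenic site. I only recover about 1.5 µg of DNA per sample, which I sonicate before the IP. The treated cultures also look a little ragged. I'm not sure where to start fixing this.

I'd start with the health of the treated cultures, then the fragmentation. Your controls are only fourfold above background, so the IP is probably working, but with too little range to interpret a drop to 0.2%.

Ragged neurons may be dying, and degraded DNA loses hybrids. Topotecan also suppresses long gene transcription, so some decrease could be real. The commonly used 300 nM for three days suits expression studies but may miss early hybrid changes. Try 100 and 300 nM for 1, 6 and 24 hours, adding drug in conditioned medium, since a full medium change can itself injure neurons. Check sister wells for cleaved caspase-3, measure nascent transcripts with intronic primers, and run a little unsheared DNA on a gel. Choose the earliest condition that affects transcription while leaving the cells healthy.

For the low recovery in controls, sonication is my first suspect, because harsh shearing can disrupt R loops. Pool some untreated DNA and compare your current method with overnight restriction digestion, checking that the enzymes spare your amplicons. Give each an RNase H control, and include a highly expressed positive locus such as Actb. A few percent of input there, at least tenfold above the intergenic site, would be reassuring. If that locus already performs well, your long gene amplicons may simply have few hybrids, so try several positions along each gene.

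Your input is also low, as standard protocols use roughly 4 to 8 µg per IP. Pool two to three million neurons, lyse in the dish with SDS and proteinase K at 37°C, and use phase-lock tubes, glycogen and low-bind plastic. If you can't pool, start with about 2 µg of S9.6 in 200 µl and scale down the beads to limit background. Practicing on 1.5 µg from a mouse cell line will save neurons.

Once the controls work, try a rinse and 15 minutes in drug-free conditioned medium before lysing both groups. Going straight from topotecan into SDS leaves unsealed Top1 nicks that may let nearby hybrids unwind. The benefit in neurons is uncertain, so compare it with immediate lysis.

Should material remain limiting, hybrid CUT&Tag needs far fewer cells, though it favors open chromatin and needs its own RNase H control.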